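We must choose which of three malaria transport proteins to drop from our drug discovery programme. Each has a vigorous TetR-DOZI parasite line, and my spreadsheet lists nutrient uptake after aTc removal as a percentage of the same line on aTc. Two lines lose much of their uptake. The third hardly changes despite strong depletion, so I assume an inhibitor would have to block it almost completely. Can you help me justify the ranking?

Hold the ranking until you know how each line compares with its unmodified parent. The third may have lost much of its transport before aTc was removed, through tagging, selection or incomplete rescue. Your percentages cancel that loss, so a sensitive target could come last. Vigorous growth in rich medium does not exclude this.

Measure initial uptake per cell in each line and its parent, with and without aTc, at matched stages and after about four weeks off any blasticidin S. Add a column for B, the line's +aTc rate divided by the parent's +aTc rate. Your existing column, expressed as a fraction, is W. If the parent is unaffected by aTc, B × W gives the share of normal uptake remaining. Put confidence intervals on each.

If the third line has a low B, keep that target under consideration and seek the cause with independent clones, a tag-only control and aTc titration. If B is near one, uptake really does tolerate that depletion, and a knockout can test whether the residual protein is responsible.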